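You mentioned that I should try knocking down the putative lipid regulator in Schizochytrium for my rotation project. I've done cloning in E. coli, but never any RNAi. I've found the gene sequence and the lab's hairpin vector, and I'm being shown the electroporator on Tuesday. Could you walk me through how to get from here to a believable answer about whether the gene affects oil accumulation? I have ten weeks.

Aim for two independent hairpins that both lower the transcript and change oil content in the same direction.

1. Before Tuesday, choose two nonoverlapping targets suited to our vector, check them against the genome for other matches, and order oligos and qPCR primers. Ask what culture to prepare.

2. In weeks 1 and 2, clone both hairpins and a scrambled control. Use a stable E. coli strain at 30°C, since inverted repeats rearrange, and sequence them. Run an antibiotic kill curve and practise electroporating empty vector.

3. In weeks 3 to 5, transform, including a no-DNA control. Restreak and PCR-check about ten colonies per construct, then freeze stocks.

4. In week 6, screen by RT-qPCR with two reference genes. Sample during oil accumulation, at around 60 h, because knockdown in Schizochytrium tends to fade as a culture ages. Keep two or three lines per hairpin, ideally with at least 70% knockdown.

5. In weeks 7 and 8, grow triplicate flasks alongside scrambled lines and the parent. Sample before and after nitrogen runs out and at harvest, measuring dry weight, fatty acids by GC and transcript, since unchanged oil tells you little unless silencing persisted.

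6. Use weeks 9 and 10 to repeat, reporting oil per dry weight and per litre to expose growth effects.

If you have no transformants by week 4 or no knockdown by week 6, see me and we'll consider new targets or a knockout.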